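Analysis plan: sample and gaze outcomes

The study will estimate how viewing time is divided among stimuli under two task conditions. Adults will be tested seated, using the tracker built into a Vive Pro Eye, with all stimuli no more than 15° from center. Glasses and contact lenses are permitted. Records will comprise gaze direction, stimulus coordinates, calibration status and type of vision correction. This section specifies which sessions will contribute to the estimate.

Calibration status alone will not determine inclusion. Excluding at the first failure risks removing glasses wearers who could be tracked, while accepting every pass admits occasional poor sessions.

Before collection, gaze region sizes will be piloted in a group that includes glasses wearers. Their accuracy and precision are worse after successful calibration, with errors reaching 5° or more roughly tenfold as often. The reason is unsettled, and we will not assume that fitting precautions eliminate the difference. Contact lens wearers perform about like uncorrected participants.

A calibration failure will count only after the following procedure. The operator will let the headset warm, judging readiness by whether headset and spectacle lenses remain unfogged in use. The lower rubber flaps will be folded down during fitting and confirmed to be off the lenses. Calibration will be run with glasses in place. On failure, the operator will inspect for fog and folded flaps, refit and recalibrate, even if the participant reports a clear image.

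The basis for this is informal experience that glasses tend to fold the flaps over the illuminators, only sometimes obstructing vision, and that calibration generally succeeds once they are lowered. Because reseating could also explain a recovery, we will not assign causes to individual failures.

Every session will then be validated against head-fixed targets spanning the stimulus positions and depths. The analysis window will run from 0.5 s to 1.5 s after target onset. Error is the angle between the gaze and eye-to-target directions. Accuracy will be its mean and precision its standard deviation, both reported by type of correction.

Where error prevents stimuli from being distinguished, flaps and fog will be rechecked and validation repeated after refitting. Persistent cases will be offered a try with their own contact lenses or, if calibration is possible, larger and more widely spaced targets. Sessions that distinguish the stimuli will be included, and those that still cannot will be excluded.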